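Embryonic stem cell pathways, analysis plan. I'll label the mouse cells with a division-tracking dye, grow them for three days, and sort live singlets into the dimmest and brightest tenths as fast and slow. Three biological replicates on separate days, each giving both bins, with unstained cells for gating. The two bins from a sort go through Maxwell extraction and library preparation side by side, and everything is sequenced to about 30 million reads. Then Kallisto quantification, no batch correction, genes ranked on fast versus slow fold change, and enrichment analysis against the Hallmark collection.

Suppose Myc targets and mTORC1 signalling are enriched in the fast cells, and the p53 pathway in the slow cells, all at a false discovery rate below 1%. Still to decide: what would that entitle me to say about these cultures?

I'll start with the dye, whose final brightness reflects initial loading as well as division. Without a narrow starting gate, loading differences of roughly twofold could move cells between bins. That would mostly blur the contrast, though, and larger cells taking up more dye would, if anything, put growth signatures in the bright bin, opposite to this result. Heavy labelling could stress bright cells and induce p53, but that is unlikely to dominate at a well-tolerated dose.

Next I follow the cells into the sorter. Dead cells and doublets are left behind, while living cells that have arrested or begun differentiating collect in the bright tenth. They could supply much of the p53 signal. They would still be real slow cells, so this limits how I describe the bin without invalidating the comparison.

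Then the RNA passes through extraction, library preparation and counting. Could preparation day create the pattern? Each day supplies both bins, handled together, so shared effects cancel in the fold change. An artefact would have to favour the same bin repeatedly across coherent gene sets, which I find unlikely. I need no batch correction, although I would retain the pairing when estimating fold changes.

I could therefore say that these cultures contain subpopulations differing in proliferation-associated expression, with faster-dividing cells relatively higher in Myc-target and mTORC1-associated transcripts, and slower cells higher in p53-pathway transcripts. This is an association between bin averages. It does not establish that these pathways set division rate, that every slow cell activates p53, or that the states are permanent.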